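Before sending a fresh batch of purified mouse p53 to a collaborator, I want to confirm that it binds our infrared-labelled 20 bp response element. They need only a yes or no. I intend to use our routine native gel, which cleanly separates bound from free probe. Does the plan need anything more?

Your native gel is enough. Mild glutaraldehyde fixation followed by cold SDS-PAGE matters when you need to identify which p53 oligomers carry DNA, because the duplex stays with the fixed assemblies as they separate by size. Your collaborator asks only whether the batch binds, and fixation and SDS would add ways to lose signal.

Incubate the probe with a few amounts of p53, run these beside probe alone, and scan the gel. If a shifted band grows with added protein, report that the batch binds and send it.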